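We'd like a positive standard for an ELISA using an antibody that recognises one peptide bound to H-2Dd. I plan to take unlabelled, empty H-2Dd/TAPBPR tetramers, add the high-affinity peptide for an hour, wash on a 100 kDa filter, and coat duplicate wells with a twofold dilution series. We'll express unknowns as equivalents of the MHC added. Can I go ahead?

Not until you've considered that your standard is the product of a displacement, and you are counting it as complete. Where a resident protein obstructs its own replacement, a brief reaction leaves some starting complex, which is retained along with the product.

Your wells would contain less finished peptide–MHC than you assign to them. I'd suspect a weak standard curve and therefore overestimated unknowns, though I can't give the size of the error in an ELISA.

What is known is that chaperoned H-2Dd takes up even high-affinity peptide slowly. TAPBPR persists after an hour despite exhaustive washing, and T cell staining requires about 2.5 times more reagent. Give it tenfold excess peptide overnight at 4 °C, then wash. Before coating any wells, compare it with a no-peptide sample by SDS-PAGE and make sure that the TAPBPR band, around 45–50 kDa, is gone.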